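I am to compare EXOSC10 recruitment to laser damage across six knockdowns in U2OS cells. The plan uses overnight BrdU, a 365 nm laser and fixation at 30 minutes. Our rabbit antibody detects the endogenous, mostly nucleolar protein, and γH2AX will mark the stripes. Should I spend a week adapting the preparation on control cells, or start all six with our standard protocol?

I would be looking for a small local gain in a protein that mostly sits elsewhere. A crowded compartment dominates the picture and probably leaves few molecules free to travel. Here that means nucleoli could make real stripes look negative, even in controls, leaving no room to see a knockdown's effect.

So I'll take the week. In HeLa cells, 40 nM actinomycin D for one hour before irradiation releases EXOSC10 into the nucleoplasm and makes stripes prominent. That dose preferentially inhibits RNA polymerase I. I mustn't overshoot, because inhibiting polymerase II impairs recruitment.

For U2OS, I'll titrate around 40 nM to the lowest dose that dims nucleoli and brightens the nucleoplasm, check γH2AX with drug alone, and irradiate a drug-free dish alongside. If stripes improve, all six knockdowns and their control get equivalent release.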